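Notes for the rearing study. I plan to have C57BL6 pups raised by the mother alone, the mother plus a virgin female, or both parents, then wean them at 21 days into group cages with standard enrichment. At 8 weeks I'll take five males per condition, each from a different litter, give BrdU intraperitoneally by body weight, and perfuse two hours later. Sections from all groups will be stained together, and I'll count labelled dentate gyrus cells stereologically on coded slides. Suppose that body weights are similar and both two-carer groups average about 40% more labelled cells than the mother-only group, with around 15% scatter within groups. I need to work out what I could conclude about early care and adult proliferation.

The result would support the conclusion that males reared with a second adult have more proliferating dentate gyrus cells at 8 weeks than males reared by the mother alone. The effect would have lasted five weeks beyond weaning, and it would not require the father, since a virgin female gives a similar increase.

The difference is large relative to the scatter. With five animals per group and about 15% variation, the standard error of a difference is roughly 10 to 12% of the mother-only mean, so a 40% increase is about three and a half standard errors. Each male comes from a different litter, making these independent replicates. One-way ANOVA with corrected comparisons against the mother-only group should detect it, although five per group cannot exclude a modest difference between the two kinds of second carer.

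Could the groups simply differ in how much BrdU reaches the cells? To explain the result, the mother-only mice would need to have nearly 30% of otherwise countable S-phase cells fall below detection. Dosing is by weight, weights are similar, and these are healthy animals of the same strain, sex and age, housed alike since weaning. Cells are scored as labelled or unlabelled, so modest differences in incorporation mostly alter staining intensity. An occasional poor injection would produce an outlier, which would not explain consistent group differences with this little scatter. Staining together and coding the slides keep detection comparable. Label delivery is therefore not a credible explanation here.

Two hours is too short for appreciable differences in survival or differentiation to develop, so the count reflects cells in S phase around the time of injection. The finding can be written up as follows: rearing with two carers increases dentate gyrus cell proliferation in young adult male C57BL6 mice by about 40%, whether the second carer is the father or a virgin female.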